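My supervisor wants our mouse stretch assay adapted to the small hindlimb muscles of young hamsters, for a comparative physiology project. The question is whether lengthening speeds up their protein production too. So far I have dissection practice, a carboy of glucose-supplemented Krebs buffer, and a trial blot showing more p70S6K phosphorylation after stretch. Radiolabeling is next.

That blot tempts me to carry on, but it can't tell me whether this bath lets translation increase. Mouse extensor digitorum longus can signal in Krebs without measurably making more protein, even with MEM amino acids added. High-glucose DMEM supports both, so I'll start there. Whether hamsters behave likewise is an open question. I'll pilot resting and stretched muscles in each medium, measuring tracer incorporation alongside phosphorylation, and let incorporation decide which bath I use. Flat counts in Krebs alone wouldn't justify claiming a species difference.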